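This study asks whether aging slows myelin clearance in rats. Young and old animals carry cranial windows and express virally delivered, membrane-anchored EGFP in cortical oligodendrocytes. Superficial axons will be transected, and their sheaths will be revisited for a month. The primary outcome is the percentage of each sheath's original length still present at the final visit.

All lengths will come from two-photon stacks acquired at 920 nm, with sensitivity established on already denervated sheaths. These can persist as bright patches connected by faint membrane. Confocal imaging may drop the connections, making retained myelin look cleared. Tracers will follow each sheath through its faint stretches, omitting only lost ends and signal-free intervals exceeding about 1.5 µm, and express the result as a percentage of baseline. Because support for this bias is only qualitative, we will estimate it in our rats by imaging affected and healthy sheaths with both modes on one day.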